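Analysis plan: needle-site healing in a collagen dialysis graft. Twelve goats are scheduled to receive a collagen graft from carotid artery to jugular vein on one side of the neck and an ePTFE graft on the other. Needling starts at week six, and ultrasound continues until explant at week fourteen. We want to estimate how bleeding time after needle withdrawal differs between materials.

First, change the allocation to one graft per goat, randomizing material and side and preserving the opposite jugular. Either material can narrow its outflow vein, so grafting both sides can cause brain edema within about four weeks, costing animals before needling begins.

Compare mean bleeding times per goat as independent groups, and recalculate enrollment accordingly. Scan both jugulars weekly. Narrowing of both endangers the brain and requires prompt veterinary review, whatever the graft flow.

Because findings differ between laboratories, we will check this precaution against our earliest scans.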